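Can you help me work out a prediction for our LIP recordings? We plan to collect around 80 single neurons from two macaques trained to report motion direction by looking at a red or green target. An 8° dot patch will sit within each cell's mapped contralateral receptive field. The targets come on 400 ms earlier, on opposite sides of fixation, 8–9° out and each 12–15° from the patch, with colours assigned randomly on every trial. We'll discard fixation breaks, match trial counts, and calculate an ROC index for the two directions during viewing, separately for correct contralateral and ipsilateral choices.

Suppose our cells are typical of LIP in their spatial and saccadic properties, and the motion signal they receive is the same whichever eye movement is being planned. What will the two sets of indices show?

Your ROC index responds to the separation between two spike-count distributions relative to their spread, so we need to ask what besides motion could alter either. LIP fields can be broad, and the contralateral target may catch the flank of some, even 12–15° from the patch. Those cells would fire more before contralateral choices. However, each index compares two motion directions with the same saccade and the same target locations. A target or planning response therefore adds to both distributions, and a common shift leaves the ROC area unchanged.

That extra firing could still change the noise or gain. As a rough example, adding 5 spikes/s to a mean of 20 with Poisson-like variability would reduce an index of 0.75 to about 0.73, while an equivalent multiplicative gain would raise it to about 0.77. A substantial change would need strong saccadic drive across much of your sample, which is unlikely with the patch inside the field and both targets well away from it.

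Colour is the other candidate. On correct trials with a given saccade, motion direction determines which colour lies at the contralateral location, and that pairing reverses for the opposite saccade. A colour-selective response to that target could thus raise one index and lower the other. But it would be a modest colour preference acting on a flank response, and to shift the population it would have to align consistently with each cell's direction preference. Your 400 ms of targets alone would reveal any such sensitivity.

With an unchanged motion signal, you should expect the two sets of indices to be about the same. Cells should keep their preferred direction and scatter around the unity line, with little or no mean difference, even if overall firing is higher before contralateral choices. A large, consistent difference would argue against your supposition.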